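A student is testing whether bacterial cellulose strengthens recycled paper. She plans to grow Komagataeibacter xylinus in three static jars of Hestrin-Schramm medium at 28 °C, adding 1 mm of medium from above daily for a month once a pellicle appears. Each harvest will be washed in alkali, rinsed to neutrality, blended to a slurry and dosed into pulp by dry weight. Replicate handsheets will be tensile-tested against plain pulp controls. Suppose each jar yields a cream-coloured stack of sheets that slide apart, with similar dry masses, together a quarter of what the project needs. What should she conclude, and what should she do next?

A stack of loose sheets is a likely result of feeding from above. The bacteria make cellulose mainly where liquid meets air, so medium that covers an existing pellicle can start a new one on top, with few fibres joining the two. That would be a defect if the project needed one thick membrane. Here the harvest goes into a blender, where the layering disappears and the fibrils that bond to paper remain.

The cream colour is consistent with trapped cells and medium, and gives little reason to suspect contamination on its own. Such residues could inflate the dose, but the alkali wash removes them, probably more easily from thin sheets than from a thick mat. Cells that stop making cellulose could divert sugar, although static culture tends to favour producers and the similar masses suggest that no single jar failed. Some glucose probably becomes gluconic acid, limiting yield, but optimizing the medium would cost further month-long runs for an uncertain gain.

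Further along, some fine cellulose could drain through the handsheet screen. Much of it should be caught in the pulp mat, and any loss would tend to understate the benefit of a given dose. It is no reason to grow the material differently.

She should conclude that the culture works reproducibly and that the shortfall is one of scale. Three jars supplied a quarter of the requirement, so nine more of the same width, fed the same way in parallel, should supply the rest in a little over a month. The first harvest can be kept and used with them, with washing, blending and testing proceeding as planned.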